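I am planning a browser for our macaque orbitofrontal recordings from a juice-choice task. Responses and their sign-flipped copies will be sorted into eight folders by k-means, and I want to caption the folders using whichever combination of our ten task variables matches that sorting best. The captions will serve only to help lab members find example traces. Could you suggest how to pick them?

Your captions describe the k-means folders and make no claim about how many variables the neurons encode. That means you can simply maximise adjusted mutual information (AMI).

Caution is needed when the peak is read as a count of encoded variables. In macaque juice-choice data, it gives about half as many as regression once two-cluster solutions are set aside, and the true number is unknown. You are asking which labelling best matches a given partition after correcting for chance, and the AMI peak is that labelling by definition.

Centre the responses and variables and scale them to unit length. Call your folder assignment U. For each subset of variables, assign every response to its nearest signed variable by cosine similarity, giving V. Compute AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is their mutual information, E[MI] its chance expectation and H entropy.

You need no regression or simulation for this. Take the top-scoring subset, whatever its size, and caption each folder with its most common signed variable.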